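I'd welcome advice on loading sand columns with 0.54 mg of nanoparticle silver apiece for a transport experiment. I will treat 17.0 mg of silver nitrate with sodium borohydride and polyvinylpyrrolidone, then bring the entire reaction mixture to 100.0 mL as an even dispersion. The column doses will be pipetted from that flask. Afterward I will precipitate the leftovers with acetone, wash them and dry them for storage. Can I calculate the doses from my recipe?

Calculate the concentration from the silver nitrate you weigh in. That compound is 63.5% silver by mass, so 17.0 mg supplies 10.8 mg of silver, and your flask will hold 0.108 mg per milliliter.

These reagents do cause trouble when the dose is weighed as a solid. Borohydride-reduced silver coated with polyvinylpyrrolidone and collected with acetone keeps sodium borate even after washing, so the residue left on burning off the polymer exaggerates its metal content. Your doses leave the flask before anything is separated. All the silver you added is still in a known volume, and dissolved borate has no effect on that arithmetic. You need neither a salt check nor a silver assay to set these doses.

Rinse the reaction vessel into the volumetric flask so that the transfer is complete, fill to the mark, and invert several times before drawing each portion. The volume required is 0.54 mg divided by 0.108 mg per milliliter. Go ahead and pipette 5.00 mL onto each column.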